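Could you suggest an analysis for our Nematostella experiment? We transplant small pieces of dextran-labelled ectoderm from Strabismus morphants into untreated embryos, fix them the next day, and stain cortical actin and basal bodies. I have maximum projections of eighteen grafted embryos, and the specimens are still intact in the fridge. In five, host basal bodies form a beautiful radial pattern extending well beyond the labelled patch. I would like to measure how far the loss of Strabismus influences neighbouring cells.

First find out whether those five grafts lie flush. In Clytia, an incompletely integrated graft can act as an aboral pole without any candidate knockdown, and host cells relay that orientation over long distances. Your projections would hide the telltale bump.

1. Reimage all eighteen embryos uncompressed, taking actin stacks deep enough for side views.
2. Hide the basal body channel. Flag grafts that protrude, form a rosette, or have a smooth border ringed by elongated host and donor cells. Judge height and elongation against ungrafted ectoderm.
3. Prepare and score grafts differing only in the knockdown. Make plenty, because a few clean controls can miss an intermittent problem.
4. Infer gene function only from flush, unflagged grafts. Analyse the others separately and report their frequency per treatment, since knockdown might impair healing.
5. Record each graft's distance from the oral Wnt-expressing region. In Clytia, proximity to the Wnt3 source can mask knockdown effects, so do not rely on negative results there.
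6. Calculate atan2(Δy, Δx) from each apical centroid to its basal body, with axes aligned across embryos. Count offsets below 1 µm separately as unpolarised, checking this cutoff and the normal direction in your ungrafted animals.
7. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.

Pay particular attention to the flanks. Around an artefactual Clytia pole, cells on every side turn their aboral ends towards the graft, and polarity continues smoothly across the border. Strabismus or Flamingo knockdown instead reverses aboral neighbours while sparing oral and lateral ones. Both therefore produce reversal behind the patch.

These patterns rest on few embryos and may differ in Nematostella. Check by injecting morpholino and tracer into one blastomere at about the 16-cell stage. A radial pattern that persists in flat tissue and is absent from controls may be real, and its range is then worth measuring.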